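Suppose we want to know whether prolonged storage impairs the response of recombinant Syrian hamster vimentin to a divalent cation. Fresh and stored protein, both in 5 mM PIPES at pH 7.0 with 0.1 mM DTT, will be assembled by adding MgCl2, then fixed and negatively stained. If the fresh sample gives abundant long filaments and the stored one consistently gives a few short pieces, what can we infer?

The usual approach treats what lies on the grid as a sample of what formed in the tube, and its flaw is that some assemblies do not show up there. An image arises in stages: protein assembles, the product adsorbs, and some of it survives blotting and washing. Roughly, then,

material seen = material assembled × fraction retained.

A fall in the left side implies poorer assembly when the product is of a kind that grids display reliably. That cannot be assumed with zinc, which gives scant, irregular vimentin on grids despite causing reversible association in solution and thick fibres on glass. Those fibres may be lost from grids, or the slide procedure may draw aggregates into fibres.

Here the cation is magnesium. MgCl2 induces regular vimentin filaments that negative-stain EM shows well, so neither possibility affects the inference. Prepare both samples identically and compare filament abundance and length across fields. Read a few short pieces, against plentiful long filaments from fresh protein, as impaired assembly after storage.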